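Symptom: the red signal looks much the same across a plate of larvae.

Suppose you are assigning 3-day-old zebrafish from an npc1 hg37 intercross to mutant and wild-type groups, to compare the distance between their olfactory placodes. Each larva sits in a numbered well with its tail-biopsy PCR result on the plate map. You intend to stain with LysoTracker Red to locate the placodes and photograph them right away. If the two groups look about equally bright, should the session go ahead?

Yes. Similar brightness is expected, because freshly stained npc1 mutants at 3 days are only slightly brighter than their siblings. It does not point to bad dye or a faulty plate map.

That resemblance causes trouble when fluorescence is the means of finding the mutants in a mixed clutch. For that job, larvae spend 2 hours in dye-free egg water, after which mutant olfactory placodes remain bright and sibling placodes do not.

Here, every larva already has a PCR genotype. The dye only shows you where the placodes are, and its intensity has no part in deciding which group an animal joins. A washout would add two hours and fade the landmark in your wild types.

Stain as usual for 1 hour in the dark at 1:1000 in egg water, and rinse three times. Anesthetize in 0.16 mg/ml tricaine and mount in 3% methylcellulose. Take the photographs right away, measure the spacing, and assign each measurement to its group from the plate map.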